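After a month of watching well-fed Syrian hamsters stay active in cold and short days, you might wrongly decide that they can't hibernate. With ample food they take months. Food shortage is a strong trigger, and stepwise restriction after cold acclimation brings torpor forward.

Similarly, a drug blocking the peptide substance P seems useless when isolated mouse colon is briefly inflated. It does reduce nerve firing during prolonged, high-pressure inflation, probably because that releases enough peptide to matter.

Both negatives come from tests that ask too little.

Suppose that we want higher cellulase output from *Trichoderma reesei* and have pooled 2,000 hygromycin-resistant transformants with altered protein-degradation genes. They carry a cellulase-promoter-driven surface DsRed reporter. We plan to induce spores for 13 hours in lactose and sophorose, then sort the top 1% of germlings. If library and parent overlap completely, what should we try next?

This plan also measures before demand builds, and a process that isn't yet limiting can't reveal its improvement.

| | Easy test | Missing demand | Overlooked |
|---|---|---|---|
| Hamster | Ample food | Shortage | Hibernation |
| Colon | Brief inflation | Long, strong inflation | Drug action |
| Fungus | Germlings | Probably heavy secretion | Better clones |

Overlap could therefore make us scrap a good library. The hamster remedy doesn't carry over literally, since the fungus needs longer induction rather than rationing.

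**What to do:** Re-sort the same library as protoplasts from well-induced mycelium. Although DsRed is surface-displayed, usable signal survives digestion. After 24 hours in glucose, induce library and parent on 2% microcrystalline cellulose for about 72 hours. Digest the walls, filter, and sort the tail beyond the parent into medium with 1 M sorbitol, expecting 30–40% survival. Confirm clones in flasks. If overlap persists, harvest later before giving up.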